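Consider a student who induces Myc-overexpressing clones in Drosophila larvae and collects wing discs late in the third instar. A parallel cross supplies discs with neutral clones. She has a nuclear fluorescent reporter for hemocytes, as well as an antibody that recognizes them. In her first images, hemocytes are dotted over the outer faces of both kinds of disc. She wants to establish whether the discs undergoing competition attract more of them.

Her answer will depend heavily on how she washes the discs. Any disc bathed in hemolymph picks up a highly variable number of loose hemocytes, whereas recruited cells appear to spread and hold fast. Mounting without washes seems the safest choice, but it preserves this background. Prolonged rough washing removes both populations. Between these extremes, controls shed most of their cells and competing discs keep clearly more. That unequal loss is what the assay measures.

1. Use the nuclear reporter, because immunostaining adds many washes. If the antibody is essential, tally every wash and agitated incubation between fixation and mounting, and validate the whole procedure against the reporter.

2. Fix at room temperature in 4% paraformaldehyde for 30 minutes.

3. Begin with three or four washes of 10 minutes each in PBS containing 0.1% Tween-20. Rotate gently, since force may matter as much as number, and soaking alone may leave loose cells behind.

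4. Calibrate by mounting both groups after each of zero to five washes, and after any full staining procedure. Include a condition known to recruit. Graph the counts against wash number, and choose a point where controls are uniformly low but the recruiting condition still holds cells. Use it unchanged on new samples.

5. Consult the graph before accepting a negative result. Large, erratic control counts point to insufficient washing. Nearly empty discs, including positive controls, point to excessive washing.

6. Measure hemocyte nuclear area. Larger areas suggest flattened cells and can distinguish two populations even on unwashed discs.

7. Report wash-resistant hemocytes per disc, stating how many washes were used, for how long and with what agitation.

Tighter adhesion is inferred rather than directly measured, and most support comes from Myc-driven competition. The count does not represent embedded cells or all contacts in life. Experience varies between laboratories, so readers should verify the separation in their own material.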